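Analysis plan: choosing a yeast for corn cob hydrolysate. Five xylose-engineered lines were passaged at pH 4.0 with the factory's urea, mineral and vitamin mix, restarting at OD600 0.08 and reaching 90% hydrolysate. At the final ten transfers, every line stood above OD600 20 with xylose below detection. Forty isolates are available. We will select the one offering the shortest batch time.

Evolution in a cheap medium can miss xylose use when cultures stop growing before they reach that sugar, which would justify lines enriched with yeast extract. These lines exhausted xylose on the factory's own supplements, so we will proceed directly to ordinary screening.

All isolates and the parent will be grown in triplicate in 90% production medium from OD600 0.08. We will record lag, growth rate, final biomass and sugar concentrations, then rank isolates by mean time to sugar exhaustion, reporting the spread among replicates. The leader will advance to fermenter confirmation.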